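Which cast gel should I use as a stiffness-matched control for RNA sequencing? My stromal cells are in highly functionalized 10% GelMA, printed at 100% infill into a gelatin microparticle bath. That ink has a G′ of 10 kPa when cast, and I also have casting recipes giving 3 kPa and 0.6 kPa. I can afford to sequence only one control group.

Start with the 0.6 kPa recipe, and verify the match before sequencing. Bath printing can leave GelMA around 15–20 times softer than its casting, sometimes more, so divide your 10 kPa accordingly. Choosing 3 kPa would allow for mild dilution and porosity but still miss badly. The suspected reason is that gelatin particles melt out from inside the print, regardless of infill.

This ratio is not established across inks, so measure released prints from three batches beside the candidate control. Even matched bulk moduli do not guarantee that cells feel the same local stiffness.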